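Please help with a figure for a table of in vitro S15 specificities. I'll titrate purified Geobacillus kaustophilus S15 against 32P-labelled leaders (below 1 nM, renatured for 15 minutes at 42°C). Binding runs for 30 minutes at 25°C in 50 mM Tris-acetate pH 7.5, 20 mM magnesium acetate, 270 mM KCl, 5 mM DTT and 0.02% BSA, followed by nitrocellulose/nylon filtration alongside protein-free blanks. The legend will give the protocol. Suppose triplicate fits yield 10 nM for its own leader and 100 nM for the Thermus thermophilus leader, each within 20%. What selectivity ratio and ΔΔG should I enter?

If this entry turned out wrong despite clean blanks and tight fits, where would I look? Neither check can see the effect of temperature, and 25°C is far below where either organism grows. The two affinities could shift differently on warming. However, the table reports in vitro specificity under a stated protocol, so that would only undermine an extrapolation to growth temperature.

I would also consider incomplete refolding of the Thermus leader at 42°C. With trace RNA and excess protein, though, a trapped nonbinding fraction mainly lowers the plateau, leaving the fitted midpoint intact, so it is unlikely to create a tenfold difference. Both constants are also well above the RNA concentration, and any error in active protein concentration cancels in their ratio.

The ratio is 100/10, and RT ln 10 at 298 K is 1.36 kcal/mol. Treating the 20% figures as independent errors gives about 28% on the ratio, or 0.17 kcal/mol.

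I would enter 10-fold selectivity (about ±3) for the cognate leader and ΔΔG = +1.4 ± 0.2 kcal/mol (5.7 ± 0.7 kJ/mol) at 25°C, defined as binding to the Thermus leader minus binding to the Geobacillus leader.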